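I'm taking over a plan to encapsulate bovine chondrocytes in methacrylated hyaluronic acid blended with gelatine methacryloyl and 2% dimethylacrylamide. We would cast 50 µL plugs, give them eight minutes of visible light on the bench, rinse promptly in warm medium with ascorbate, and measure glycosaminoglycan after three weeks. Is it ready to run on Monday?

One assumption bothers me: the plan treats a set plug as a finished reaction. Gels can form at low conversion, leaving small toxic molecules free among the cells. Warming them at that stage probably speeds entry into the cells while washout has barely begun.

Our small molecule is dimethylacrylamide. With fibroblasts in briefly red-cured gelatine methacryloyl, most of it can remain free, and room-temperature curing can kill half the cells or more. For chondrocytes in this blend I have only a suspicion. If it holds, though, I'd read low glycosaminoglycan as poor matrix synthesis when I had simply lost the producers.

So I need a pilot first. Cold greatly reduces this monomer's toxicity to fibroblasts, and I can't count on a prompt warm rinse to do likewise. I'll check that chondrocytes tolerate the chill, then cure plugs at 4 °C, give two cold ten-minute washes of 3 mL each, and warm them only in fresh medium. If this helps, staining on days 0, 1 and 7 should show better survival than in bench-made plugs. I'll also confirm that a cold-cured blank survives an hour at 37 °C, fix the chilling time, and measure both sets' stiffness, since precooling can stiffen gelatine-based gels.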